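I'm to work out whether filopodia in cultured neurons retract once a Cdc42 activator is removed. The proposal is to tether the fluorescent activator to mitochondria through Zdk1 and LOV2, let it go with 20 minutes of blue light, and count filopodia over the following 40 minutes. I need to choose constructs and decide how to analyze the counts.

I can't treat darkness as proof of removal. With GEF-H1 in U2OS cells, sustained light leaves about half unable to recapture their cargo, even using NTOM20-CCL-moxBFP-CCL-LOV2. That's still my starting anchor, though neurons and this activator could do better or worse. If the activator stays loose, surviving filopodia won't tell me anything about reversal. I'll therefore film the cargo too, looking for the cytosol to dim toward baseline as mitochondria regain their signal. Only neurons showing that will enter the retraction analysis, and I'll report how many I drop.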